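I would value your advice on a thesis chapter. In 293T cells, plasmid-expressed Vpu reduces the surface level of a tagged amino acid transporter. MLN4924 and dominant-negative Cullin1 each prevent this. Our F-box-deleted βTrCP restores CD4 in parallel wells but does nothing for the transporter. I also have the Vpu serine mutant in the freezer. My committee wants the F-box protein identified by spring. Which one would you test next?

Most people would move down the candidate list now, but that treats CD4 rescue as proof that the construct works for your transporter. It can miss a βTrCP-dependent target at every dose. Nobody knows how common that is, so I would stay with βTrCP and test it genetically.

First, make a βTrCP1/βTrCP2 double knockout. Sequence all copies, as 293T cells may have three or more, and check that CD4 is rescued.

Next, stably return the paralogs one at a time. Give βTrCP2 priority, because Vpu mainly uses it, and do not assume βTrCP1 will substitute. Score each line as transporter signal without Vpu divided by signal with Vpu. Dependence predicts a score approaching one in the knockout that rises again on restoration.

Finally, thaw the serine mutant and run it against wild type in every line. Their gap should disappear without βTrCP. If it remains, the mutant's loss of AP-1/AP-2 binding may be responsible, so see whether direct clathrin linkage closes it. Change candidates only if transporter downregulation persists in the verified knockout.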